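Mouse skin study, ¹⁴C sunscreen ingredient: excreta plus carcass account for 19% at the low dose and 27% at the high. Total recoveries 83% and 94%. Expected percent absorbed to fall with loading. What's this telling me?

It may only be telling you that the low dose has a recovery problem. You're missing 17% there against 6% at the high dose, and that 11 point difference exceeds the 8 point difference in absorption. I wouldn't claim a trend or normalize to 100% yet.

- Absorbed label may have been missed. Did you trap expired air? Mice can exhale appreciable ¹⁴CO₂ even from a nonvolatile, ring-labelled compound, and rat or oral mouse data can't cap that loss. Without traps, report both figures as lower bounds. Exhalation depends on the compound, so measure it in sealed metabolism cages, drawing air through two cold isopropanol traps, then two of 1 N sodium hydroxide. Meanwhile, rewash the cages, digest the whole carcass, and solubilize the dose site completely to find any bound residue.
- Surface loss is the other strong suspect, since evaporation or sticking to the applicator and cover takes proportionally more of a small dose. Extract those materials, and apply both doses to excised skin for immediate and 24 hour recovery. An immediate shortfall implicates delivery or extraction, while a growing one suggests evaporation and calls for a charcoal cover.
- The high dose may have spread or been groomed off and swallowed. Look for loose covers and individual mice with high, early fecal counts, and improve the seal if you find them.
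- The increase could be real if the ingredient irritates skin or enhances its own penetration. Check the sites, and confirm that vehicle volume and area matched.

Percent absorbed generally falls only once uptake becomes limiting, so a flat result is plausible too. Check the scatter between animals. If the gap remains unexplained, repeat both doses with traps throughout, counting exhaled label as absorbed. Diffusion cells can also compare penetration, but won't reveal exhalation.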